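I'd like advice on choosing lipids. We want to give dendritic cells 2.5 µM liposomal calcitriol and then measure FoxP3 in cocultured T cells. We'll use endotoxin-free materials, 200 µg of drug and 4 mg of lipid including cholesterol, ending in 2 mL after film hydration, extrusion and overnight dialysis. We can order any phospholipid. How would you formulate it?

Endotoxin is the usual fear with dendritic cells, but your materials cover that. What matters here is that you need a fixed dose from a carrier whose capacity is still undecided. Anything that a membrane won't accommodate is stripped away in processing, so its composition caps the stock's strength. Choose badly and your cells will be underdosed, making liposomal calcitriol seem unable to induce FoxP3.

With cholesterol present, saturated DSPC retains about 2% of calcitriol, probably because its chains leave little room. You would have a 5 µM stock, which would need to make up half of each well. Unsaturated DOPC retains about 60%, giving around 145 µM, so you would add only about 17 µL per mL.

Order DOPC, and pair it with either DSPG or DPTAP, since charge doesn't alter those figures. Good and poor batches have similar sizes and zeta potentials, so assay each by reversed-phase chromatography after dialysis and dose from that.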